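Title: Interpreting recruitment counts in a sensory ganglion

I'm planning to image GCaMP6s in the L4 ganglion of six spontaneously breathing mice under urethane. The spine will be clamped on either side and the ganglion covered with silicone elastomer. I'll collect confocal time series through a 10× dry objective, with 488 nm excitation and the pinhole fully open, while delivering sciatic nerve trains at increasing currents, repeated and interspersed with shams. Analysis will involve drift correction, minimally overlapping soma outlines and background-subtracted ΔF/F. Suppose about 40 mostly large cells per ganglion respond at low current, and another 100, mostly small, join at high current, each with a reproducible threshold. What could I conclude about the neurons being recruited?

I'll start with what increasing current selects. Large myelinated axons have low electrical thresholds, while thin myelinated and unmyelinated axons need substantially more current. Soma size correlates loosely with axon class, so large cells followed by small ones is the expected order.

Could the open pinhole manufacture the second group? I estimate an optical depth of tens of micrometres or more, against somata roughly 15–50 µm across, so some light from neighbours will enter each outline. However, a train can raise GCaMP6s fluorescence by roughly 100% or more, whereas spillover after background subtraction should usually be a modest fraction of that. It would also share the source cell's threshold and position. The 40 early cells cannot plausibly produce 100 distinct small profiles that appear only at higher currents. Some overlapping cells may be misassigned, but the thick section also gathers more light and tolerates breathing movements of several micrometres better than a thin section would.

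I also wonder about timing and saturation. C fibres conducting at roughly 0.5–1 m/s need only tens of milliseconds to cover a few centimetres, while the calcium signal lasts a second or more. I should therefore catch their responses, although I cannot measure conduction velocity. Fast trains could saturate the indicator or cause some C-fibre spikes to fail, but that changes amplitude much more than whether a cell responds at all. Reproducible thresholds argue against substantial rundown.

I would conclude that low current recruits mainly large neurons consistent with Aβ and other fast A fibres, and that high current adds a more numerous, mainly small population consistent with C fibres and some Aδ fibres. The 40 and 100 describe labelled, visible neurons activated through the sciatic nerve, so they are not a census of the ganglion. I would need conduction measurements to assign individual fibre classes, and natural stimuli to call particular cells nociceptors.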